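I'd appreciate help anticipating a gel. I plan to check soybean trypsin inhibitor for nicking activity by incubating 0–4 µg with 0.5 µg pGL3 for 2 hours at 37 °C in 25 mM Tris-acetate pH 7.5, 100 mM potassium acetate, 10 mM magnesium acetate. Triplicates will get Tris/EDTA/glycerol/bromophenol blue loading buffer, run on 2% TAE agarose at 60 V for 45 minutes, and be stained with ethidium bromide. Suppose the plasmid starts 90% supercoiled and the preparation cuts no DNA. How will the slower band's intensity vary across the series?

The slower band is mainly open-circular plasmid, initially about 10% of the DNA, or 50 ng per reaction. Without cutting, its intensity could change only if the added protein altered how DNA migrates or stains, or if something else nicked it unevenly across the series.

The main difference from the zero lane is up to 4 µg of protein, which remains folded because the loading buffer has no SDS. That is roughly 200 pmol of inhibitor against 0.16 pmol of plasmid, enough for a DNA-binding protein to retard supercoiled molecules and imitate nicking. However, soybean trypsin inhibitor is acidic, with an isoelectric point near 4.5, so it is negatively charged in both the reaction and the gel. The 100 mM potassium acetate further weakens incidental electrostatic binding, and EDTA and electrophoresis remove magnesium that might bridge the two. A visible shift would need complexes that persist during the run, which is unlikely here. The free protein gives no appreciable ethidium signal.

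Ethidium also stains open-circular DNA more efficiently than supercoiled DNA, so the slower band may appear to be somewhat more than 10% of the total. This bias does cancel across the series, because every lane has the same amount of DNA in the same mixture of forms. Any background nicking during two hours at 37 °C should likewise be small and shared by the incubated zero-protein control.

The slower band should therefore stay faint and essentially constant from 0 to 4 µg, at roughly a tenth of the signal or a little more, with an unchanged, dominant supercoiled band and no new linear band. On 2% agarose after this short run, both forms will lie near the wells and fairly close together. A 0.8–1% gel would make them easier to quantify, but the expected trend is flat either way.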